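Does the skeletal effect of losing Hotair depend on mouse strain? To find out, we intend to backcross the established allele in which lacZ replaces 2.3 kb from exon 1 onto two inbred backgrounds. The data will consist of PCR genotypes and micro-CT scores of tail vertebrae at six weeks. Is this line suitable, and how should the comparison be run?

Vertebral scores reflect how the skeleton develops when Hotair is disrupted, and the scanner detects bone whether or not lacZ is active. This allele causes trouble when people stain it to locate Hotair expression, because it fails as a reporter. That job calls for the 0.43 kb replacement from exon 2. Here the only readouts are genotype and bone shape, and the near-complete deletion gives the tail phenotype, so it is suitable.

1. Backcross to the same standard on both backgrounds, so that leftover donor genome doesn't blur the comparison.
2. Intercross heterozygotes within each background to obtain homozygotes and wild-type littermates reared together.
3. Genotype for both the intact and replaced alleles, since a lacZ band alone doesn't distinguish one copy from two.
4. Scan at six weeks with identical settings, and score blind to genotype and strain to limit bias.
5. Compare the mutant-to-wild-type difference between backgrounds, because normal anatomy may also vary by strain.

Begin the backcrosses with the existing line.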